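Truncated human mitofusin-2 (MFN2) purified from E. coli in ordinary GTPase buffers, with 400 mM NaCl and 5 mM MgCl₂, comes out carrying host GTP or GDP and is mostly already dimeric. Any experiment that assumes empty monomer is then at risk: occupied sites distort binding measurements, existing dimers mask GTP-induced assembly, and crystals grown without added nucleotide contain GDP. The protein releases GDP slowly, and its dimers persist after hydrolysis, which probably slows exchange further. Suspect carryover whenever a purified GTPase is unexpectedly dimeric before you add nucleotide. For MFN2, purifying in high salt without magnesium removes the nucleotide and gives monomer. A possible explanation is that omitting magnesium loosens nucleotide binding while salt weakens the dimer, although magnesium-free washing and dialysis might do most of the work.

1. Lyse the cells and run the Ni-NTA binding, wash and elution in 1 M NaCl at pH 7.5, with no magnesium.
2. Dialyze overnight against 800 mM NaCl. Keep magnesium out of this buffer and any tag-removal steps.
3. Add magnesium only at gel filtration. A workable buffer is 20 mM HEPES at pH 7.5, 150 mM KCl or NaCl, 5 mM MgCl₂ and 1 mM DTT.
4. Denature a known amount of protein and measure released GDP and GTP against standards, for example by HPLC at 254 nm. Check that an untreated aliquot is monomeric by gel filtration with light scattering. Size alone cannot show that the site is empty, because stripped protein stays monomeric when it binds added GDP.

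The stripped protein binds nucleotide, dimerizes with GTP and crystallizes in the empty state. Its apparent binding capacity can still be as low as about half a site per molecule, for unknown reasons, so do not assume that every site is free and active. Truncated human MFN1 does not need this treatment. For full-length MFN2, mitofusins from other species (including their MFN1), other GTPases or other expression hosts, do not assume either outcome: run step 4 on your usual preparation, and try this protocol first if you find nucleotide. If you want to crystallize the GDP-bound dimer of truncated human MFN2, keep the ordinary buffers. If you need its empty monomer, use high salt and leave out magnesium until gel filtration.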